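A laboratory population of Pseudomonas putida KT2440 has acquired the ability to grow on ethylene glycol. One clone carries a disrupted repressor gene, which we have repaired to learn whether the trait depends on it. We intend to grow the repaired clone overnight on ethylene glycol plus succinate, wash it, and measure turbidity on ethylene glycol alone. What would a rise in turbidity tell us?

Turbidity counts any growing cell, including one that has lost the repressor again. Suppose such suppressors start at frequency f₀ and have a growth-rate advantage s during a preculture lasting T. While they remain rare, and ignoring further mutation, their frequency reaches

f ≈ f₀ exp(sT).

Washing leaves f unchanged. If only suppressors grow in the assay, at rate μ, an inoculum X₀ reaches a much higher detection density X at

t ≈ ln[X/(fX₀)]/μ = [ln(X/(f₀X₀)) − sT]/μ.

Preculture selection thus brings misleading growth forward by sT/μ, while chance differences in f₀ scatter the lags. Succinate permits growth, but ethylene glycol can keep s positive.

The main remedy is therefore to shrink s by leaving ethylene glycol out of the preculture. Try succinate alone here. A strain with a metabolic block would also need a substitute feeding the test substrate's side. No substitute is guaranteed to be neutral, so compare candidates for escape.

Start about eight separate colonies, wash the cultures, and follow each for at least five days beside parental and supplemented controls. Sequence the whole gene wherever repaired cells grow. Viable but flat cultures beside a growing parent support necessity.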